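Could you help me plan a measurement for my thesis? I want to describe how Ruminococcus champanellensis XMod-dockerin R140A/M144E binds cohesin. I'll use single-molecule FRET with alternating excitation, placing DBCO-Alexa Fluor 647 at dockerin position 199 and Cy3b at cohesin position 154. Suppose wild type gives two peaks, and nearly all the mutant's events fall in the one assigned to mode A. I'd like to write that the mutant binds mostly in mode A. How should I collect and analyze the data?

Your reading would be right, and ordinary FRET analysis will do. A vanished peak is misleading for a different mutant of this dockerin, R191A/L195E, where the acceptor label disfavors an orientation that remains common in dye-free pulling. You are using R140A/M144E. It retains little mode B both in dye-free pulling and in FRET with exactly your labels, so your statement needs no extra pulling experiment.

1. Label and purify the proteins, removing free dye. Use one batch of cohesin for both dockerins so that the samples are comparable.

2. Form the wild-type and mutant complexes in the same buffer, with the same incubation time. Dilute them until the bursts from individual molecules are well separated.

3. Record both samples with identical instrument settings, and record buffer alone for the background.

4. Use the alternating excitation to select bursts with an active donor and an active acceptor. This keeps donor-only molecules from appearing as a low-FRET population.

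5. Correct for background, donor leakage, direct acceptor excitation, and the dyes' different quantum yields and detection efficiencies. Calculate each burst's efficiency as the corrected acceptor signal divided by the sum of the corrected donor and acceptor signals, all under donor excitation.

6. Fit the wild-type histogram with two components. Use their positions and widths to guide the mutant fit, leaving both areas free so that a small mode B population can show up.

7. Divide the mode A area by the total area of both components. Repeat with independent preparations, and report the mean and spread together with the dyes, sites and buffer.

With the histograms you describe, go ahead and write that R140A/M144E binds mostly in mode A.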